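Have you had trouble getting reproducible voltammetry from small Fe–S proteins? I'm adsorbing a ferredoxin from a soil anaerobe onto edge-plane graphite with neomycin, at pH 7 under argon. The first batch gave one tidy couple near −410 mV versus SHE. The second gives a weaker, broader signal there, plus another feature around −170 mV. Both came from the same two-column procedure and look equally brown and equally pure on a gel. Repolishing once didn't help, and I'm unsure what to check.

My best bet is partial oxidative conversion of [4Fe–4S] to [3Fe–4S] in the second batch. That fits the −170 mV feature, and neither colour nor a gel would reveal it.

First rerun batch one, if any remains, with fresh buffer and neomycin. If it also misbehaves, check for oxygen leaks and run a protein-free blank for graphite surface signals. Otherwise, examine unreduced batch two by EPR at 10 to 15 K, looking for a signal near g = 2.01.

To repair it, try adding 0.1 to 0.3 mM Fe(II), without chelators, and cycling to −600 mV. The −170 mV couple should shrink as the original grows. Failing that, reconstitute anaerobically with iron, sulfide and DTT, then remove apoprotein by anion exchange. Keep the next purification anaerobic from lysis onwards.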